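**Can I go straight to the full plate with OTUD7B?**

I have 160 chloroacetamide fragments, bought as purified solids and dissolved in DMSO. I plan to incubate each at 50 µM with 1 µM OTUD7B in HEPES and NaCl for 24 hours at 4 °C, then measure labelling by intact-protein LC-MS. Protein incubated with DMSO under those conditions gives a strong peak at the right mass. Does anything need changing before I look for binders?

**Best answer:** No, run it as planned. OTUD7B can lose its MS signal in screens of crude reaction mixtures, where hydroxylamine added to destroy leftover activated ester carries into the assay. That situation calls for testing the protein's tolerance first. Your fragments are purified solids, so there is no ester to quench and no hydroxylamine reaches the protein. A tolerance test would tell you nothing useful. Include your DMSO wells, rank compounds by the expected single adduct, drop those that label repeatedly, and check the selectivity of the best separately.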